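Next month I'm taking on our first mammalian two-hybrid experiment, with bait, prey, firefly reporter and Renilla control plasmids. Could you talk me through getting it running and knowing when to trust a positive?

Start with a known interacting pair, such as p53 and SV40 large T, in HEK293T cells. In 24-well plates, try 150 ng each of GAL4 bait, VP16 prey and UAS firefly reporter, plus 10 ng Renilla. Transfect triplicates at about 70% confluence and read after 24 to 48 hours.

Alongside your pair, run bait with empty VP16, prey with empty GAL4, and both empty vectors. Test the bait early, because self-activation is the commonest trap. If it fires alone, swap the fusions or trim its activating region.

I'd trust a signal roughly fivefold above the higher single-fusion control in three independent transfections, with steady raw Renilla and no response to an unrelated prey. Confirm with a binding mutant or co-immunoprecipitation. Before believing a negative, blot for both fusions and try both orientations.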